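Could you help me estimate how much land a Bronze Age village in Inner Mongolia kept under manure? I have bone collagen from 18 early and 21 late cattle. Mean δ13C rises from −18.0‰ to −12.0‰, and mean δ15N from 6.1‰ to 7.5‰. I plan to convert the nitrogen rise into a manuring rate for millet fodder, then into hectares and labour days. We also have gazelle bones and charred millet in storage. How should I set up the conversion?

First subtract the nitrogen rise that wild grazing would produce, because your hectares and labour days all depend on what remains. In semi-arid northern China, wild C4 herbs can exceed neighbouring C3 herbs in δ15N by about 2.3‰ on average, or roughly 1–5‰ depending on species. Cattle eating more of them rise in both isotopes without any manure.

1. Set the wild offset, D, to C4 δ15N minus C3 δ15N. Compare plants within the same unmanured sites, since climate shifts the baseline, and weight species by their likely share of cattle diet. Until you have local plants, use 2.3‰, test 1–5‰, and try zero and negative values too.

2. Estimate each phase's C4 fraction, f, from δ13C. With provisional collagen endpoints of −20‰ and −7‰, f = (δ13C + 20) / 13, giving about 0.15 and 0.62. If the forages have different nitrogen concentrations, N4 and N3, replace f with f × N4 / (f × N4 + (1 − f) × N3).

3. Calculate the expected rise, D × (f_late − f_early). Yours is about 1.1‰.

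4. Subtract this from your observed 1.4‰, leaving about 0.3‰. Carry through the uncertainty in D, diet and both means. Varying D from 1‰ to 5‰ alone moves the residual from about +0.9‰ to −0.9‰.

5. If the residual is indistinguishable from zero, report that wild forage suffices, although millet feeding remains possible. A clearly positive residual makes manuring a candidate, alongside dry pasture, dung-enriched pasture and physiology.

Evidence for the offset is limited and mixed, and perennial C4 grassland needs its own baseline. If your gazelles are contemporary and varied in diet, their slope of δ15N against f will estimate D. Measure the charred millet as well.

For now, hold off on the conversion. Your land budget must allow for no manured fodder at all.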